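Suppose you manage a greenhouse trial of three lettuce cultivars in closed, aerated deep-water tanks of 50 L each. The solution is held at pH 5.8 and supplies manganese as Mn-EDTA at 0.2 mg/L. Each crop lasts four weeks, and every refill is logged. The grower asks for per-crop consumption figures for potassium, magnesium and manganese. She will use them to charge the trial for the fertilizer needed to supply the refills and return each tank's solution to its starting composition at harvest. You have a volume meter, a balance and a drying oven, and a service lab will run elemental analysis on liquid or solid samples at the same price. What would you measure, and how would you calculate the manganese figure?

The grower is charging for the fertilizer that goes into the refills and restores each tank at harvest. Consumption therefore means whatever has left the solution, wherever it ended up. With closed tanks and logged refills, you can get that directly from volumes and concentrations.

Manganese might give you pause, because it can leave its chelate, oxidize and settle on roots or tank walls. That would make solution loss overstate plant uptake. But deposited manganese still has to be replaced, so it belongs on her bill. Drying and analyzing the lettuce would miss some of that loss and could undercharge the trial.

The low concentration is another possible worry. Each tank starts with only 10 mg, yet 0.2 mg/L is comfortably measurable by routine plasma spectrometry, which also counts manganese bound to EDTA. An error of 0.01 mg/L amounts to 0.5 mg per tank, which is financially trivial. Evaporation and transpiration will not mislead you provided you use the actual final volume, and aeration should keep the solution well mixed.

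For the calculation, multiply starting concentration by starting volume, add the manganese in every refill, and subtract harvest concentration times harvest volume. As an illustration, 10 mg initially plus 20 L of refill at 0.2 mg/L gives 14 mg supplied. If 45 L remained at 0.1 mg/L, consumption would be 9.5 mg, comprising 4 mg in refills and 5.5 mg to restore the tank. Divide by the product's manganese mass fraction to get the fertilizer weight.

I would use this solution balance for all three elements, tank by tank, metering the volumes and sending the lab samples of the starting, refill and harvest solutions. You can leave the oven off. Take the harvest volume and sample before any final top-up, and filter samples before acidifying them so that suspended deposits are not counted as dissolved nutrient. I am confident this gives the figure she needs for charging, even though it may exceed what the lettuce itself absorbed.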